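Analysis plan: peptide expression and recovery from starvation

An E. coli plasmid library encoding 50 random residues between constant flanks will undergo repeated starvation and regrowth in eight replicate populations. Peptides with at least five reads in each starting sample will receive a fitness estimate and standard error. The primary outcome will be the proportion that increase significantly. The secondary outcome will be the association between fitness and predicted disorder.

The unit of analysis will be the sequence family. Read thresholds and replication can leave near-identical relatives in these libraries, with the largest family reaching about a fifth of retained sequences. Treating relatives of similar fitness as independent would overstate precision and allow one family to distort both outcomes.

Before any estimation, we will cluster peptides by single linkage on Hamming distance, including flank mutations. We will examine cutoffs from 6 to 29 and adopt one at which membership is stable. We will report sequence and family totals, the distribution of family sizes, and hits within the largest families.

Each family's representative will be the member with the greatest fitness weight, 1/SE². The primary outcome will be the number of significantly increasing representatives divided by the number of families, with a binomial interval from those counts. It will apply to detectable families only, because the read threshold can exclude most of the library.

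For the secondary outcome, we will regress fitness on disorder with a random effect for family, and confirm the conclusion by refitting with representatives alone.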